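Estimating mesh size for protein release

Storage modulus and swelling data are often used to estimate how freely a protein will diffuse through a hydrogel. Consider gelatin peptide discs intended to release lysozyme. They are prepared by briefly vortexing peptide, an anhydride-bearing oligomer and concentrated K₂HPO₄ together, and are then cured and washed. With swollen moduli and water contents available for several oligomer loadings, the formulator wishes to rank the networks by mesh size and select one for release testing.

A mesh size calculated from modulus assumes a reasonably uniform network, which this preparation is unlikely to provide. Where concentrated phosphate first touches the peptide, a white solid separates, probably through local salting out. The oligomer begins reacting before that solid has redissolved. The resulting gel is heterogeneous and has a lowered modulus, so the calculation suggests a wider mesh than the formulation would give if evenly mixed.

The discs should be remade as follows. Add one volume of phosphate stock to four volumes of peptide stock, prepared at 5 and 1.25 times their respective premix concentrations. Agitate thoroughly for no less than 30 s, and do not proceed until the liquid is entirely transparent. Then introduce oligomer in DMF, equal in volume to the premix, vortex for 5 s and mould promptly. Leaving the phosphate until the end is no remedy, because dissolution and reaction would still overlap.

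Rank the networks using the new measurements. The mixing effect has not been established across formulations, so check clearing and agreement between replicate discs at every loading.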